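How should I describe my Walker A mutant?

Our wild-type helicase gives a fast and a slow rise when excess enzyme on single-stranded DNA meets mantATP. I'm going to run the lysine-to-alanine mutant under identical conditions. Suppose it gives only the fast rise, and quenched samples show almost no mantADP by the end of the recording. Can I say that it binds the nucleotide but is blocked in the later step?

Yes. A missing phase is ambiguous when the label has never been shown to report that step, or when departing product might cancel the signal. Your wild type shows that mant reports the step, and your mutant would make almost no product to hide it. The helicase RecD2 likewise loses both its slow rise and hydrolysis when its active-site lysine is mutated.

You need neither a second analog nor a diphosphate affinity measurement for this claim. Fit the fast rise, show the cleavage data alongside it, and report binding with the later step blocked over the time recorded.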